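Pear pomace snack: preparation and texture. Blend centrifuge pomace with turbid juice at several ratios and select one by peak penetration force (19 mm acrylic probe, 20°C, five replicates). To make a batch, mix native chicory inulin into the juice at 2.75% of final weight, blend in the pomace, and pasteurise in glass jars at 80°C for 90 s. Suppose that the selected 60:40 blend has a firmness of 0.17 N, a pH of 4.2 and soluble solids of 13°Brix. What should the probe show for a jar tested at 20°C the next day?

The blend was selected before adding inulin and heating, so I need to ask whether either step builds new structure overnight. Inulin can form a particle gel, but native chicory inulin needs roughly 15 to 25% in water to do so. Here it is 2.75% overall, or about 7% even if I count only a 40% juice share, and the wet pomace dilutes it further. It should add a few degrees Brix and very little viscosity.

Could heating set the pear pectin? High-methoxyl pectin needs roughly 55% soluble solids and a pH below about 3.5, far from 13°Brix and pH 4.2. A calcium gel would need substantial de-esterification and available calcium, and nothing here particularly favours that. Nor should 90 seconds at 80°C soften the cell walls much. The probe will still mainly be pushing through packed, hydrated pomace particles, whose proportion has barely changed.

I would expect a peak force close to 0.17 N the next day, roughly 0.15 to 0.20 N, with the same sample geometry and probe settings. The product should remain a soft, spoonable purée, and the choice of 60:40 should carry over.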